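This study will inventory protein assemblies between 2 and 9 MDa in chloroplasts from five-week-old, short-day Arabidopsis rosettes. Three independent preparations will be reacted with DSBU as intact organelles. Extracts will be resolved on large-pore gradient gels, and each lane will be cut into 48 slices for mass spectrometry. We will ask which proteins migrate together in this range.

After cross-linking with 1 mM DSBU, we will extract in 1% SDS for 20 minutes at room temperature and clear for two minutes at 20,000 × g. Gels will run without Coomassie, using 0.1% SDS in the cathode buffer. We will depend on covalent links to preserve assemblies, because cross-linked chloroplasts largely withstand digitonin and dodecyl maltoside frees little above 2 MDa. As prior support is limited, we will assess summed iBAQ and cross-link counts per slice against an SDS control without DSBU. All masses will be reported as apparent.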